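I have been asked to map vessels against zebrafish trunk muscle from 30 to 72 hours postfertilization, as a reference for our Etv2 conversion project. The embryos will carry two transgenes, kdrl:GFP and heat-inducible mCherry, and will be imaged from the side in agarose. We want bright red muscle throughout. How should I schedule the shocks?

My instinct is to keep topping up, although more input sometimes buys less output. Bifidobacteria, for unknown reasons, can reach lower densities on plentiful milk oligosaccharide than on a moderate supply.

For repetition to backfire here, either the heat or the induced protein must do harm. Etv2, which normally acts briefly, does: one induction gives ectopic kdrl:GFP, whereas four at 12-hour intervals leave virtually none. But these fish induce only mCherry, which specifies no fate, and embryos look normal after four shocks alone.

I'll therefore top up as usual, with 30 minutes at 38.5°C at 24, 36, 48 and 60 hours.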